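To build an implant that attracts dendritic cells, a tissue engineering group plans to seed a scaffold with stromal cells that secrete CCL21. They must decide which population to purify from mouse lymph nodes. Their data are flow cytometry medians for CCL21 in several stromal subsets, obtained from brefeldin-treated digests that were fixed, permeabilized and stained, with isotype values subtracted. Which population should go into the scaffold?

The scaffold needs cells that keep making CCL21 after leaving their neighbors. Yet each median has three contributions:

Total = newly made + endocytosed + surface-bound.

All three are real CCL21, so isotype subtraction removes none, and brefeldin leaves bound protein in place. The brightest subset could therefore be mainly a collector.

Intact cells expose only the last term. After about four hours of brefeldin, including digestion, split each sample. Stain one portion cold before fixation and permeabilization, and the other afterward, matching antibody, concentration and settings. With each portion's own background removed,

Total − surface ≈ newly made + endocytosed.

Fixation makes this inexact, so compare it with an internal stain performed after blocking the surface with the same clone, unlabeled.

Of the remaining terms, only new synthesis requires the cell's own mRNA. Survey all candidate compartments by sorted-cell qPCR, and seed the population in which both internal signal and transcript are high.

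This unvalidated estimate extrapolates from CXCL12 in one tumor model, so calculate surface divided by total to gauge its importance here.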